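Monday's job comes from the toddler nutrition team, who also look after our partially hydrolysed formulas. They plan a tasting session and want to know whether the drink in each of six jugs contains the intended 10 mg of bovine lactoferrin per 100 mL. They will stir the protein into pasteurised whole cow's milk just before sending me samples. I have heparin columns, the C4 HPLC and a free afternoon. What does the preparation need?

Normally I would extract once in pH 8 phosphate, capture on heparin and read against external standards. The weakness is that those standards cannot correct for anything lost during preparation, so poor recovery would look like an underdosed jug.

When does that matter? In some partially hydrolysed formulas, a lone plain extraction leaves about half the added lactoferrin uncounted. Labs get differing results with those products, so if the team were sending one, I would check its spike recovery after two warm phosphate extractions and move to the pH 6 buffer with urea, salt, EDTA and Tween 20 if it came in under 90%.

These jugs, though, will hold ordinary milk with freshly added lactoferrin. A single plain extraction works well for exactly that material. Whether the formula trouble comes from food components holding on to the protein or from an unfinished first extraction, milk doesn't suffer from it.

I'll extract each sample once at pH 8, run the heparin cleanup and HPLC as usual, and compare the six results directly with 10 mg/100 mL.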